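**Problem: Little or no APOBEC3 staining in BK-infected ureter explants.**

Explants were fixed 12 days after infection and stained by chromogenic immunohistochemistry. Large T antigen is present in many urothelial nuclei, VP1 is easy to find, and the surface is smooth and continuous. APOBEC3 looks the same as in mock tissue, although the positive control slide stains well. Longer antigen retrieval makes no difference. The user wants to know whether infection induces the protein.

**Likely cause:** Fixation preceded the response. APOBEC3 appears when infected cells become cytopathic and are expelled, so abundant viral antigen does not show that the tissue is ready.

**Remedy:** Repeat with infected and mock explants fixed around day 21. Check several levels for nuclear inclusions and VP1-positive cells lifting off, then assess APOBEC3 in the adjoining virus-negative cells, where most of it lies. This timing is approximate and lightly tested. If extrusion is still missing, extend the next culture while mocks remain healthy. Do not report a negative without late-stage foci.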